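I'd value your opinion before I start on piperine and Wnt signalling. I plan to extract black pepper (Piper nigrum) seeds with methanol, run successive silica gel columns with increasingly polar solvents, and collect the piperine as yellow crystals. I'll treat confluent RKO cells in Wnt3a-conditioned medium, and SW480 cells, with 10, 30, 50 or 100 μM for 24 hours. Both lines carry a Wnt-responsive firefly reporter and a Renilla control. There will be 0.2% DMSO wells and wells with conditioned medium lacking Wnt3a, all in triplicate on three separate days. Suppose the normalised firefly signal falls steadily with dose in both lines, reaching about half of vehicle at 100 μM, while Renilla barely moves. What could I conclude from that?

Let's start with the crystals. Silica chromatography and crystallisation work best on an abundant, reasonably stable compound that crystallises readily. Piperine fits, making up a few percent of black pepper and dominating its alkaloids. Related amides could tag along, but at a few percent they would have to be tens of times more potent to explain the effect. That is possible but unlikely, and routine NMR and HPLC will confirm what we have. We should also shield solutions from light, which isomerises piperine.

Next, the reporter ratio assumes that our compound treats both luciferases alike. Steady Renilla argues against cell loss or general shutdown of expression, though not against direct firefly inhibition. However, removing the medium and adding assay reagent should dilute piperine substantially, so it would need to be a fairly potent enzyme inhibitor. Spiking it into vehicle lysate would check that cheaply.

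So we can reasonably conclude that piperine dose-dependently reduces Wnt reporter activity in both lines, by about half at 100 μM. Because SW480 signalling is driven by mutant APC, the result suggests action downstream of the ligand and receptor. We would have modest inhibition at high concentrations, with the molecular target still unidentified.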